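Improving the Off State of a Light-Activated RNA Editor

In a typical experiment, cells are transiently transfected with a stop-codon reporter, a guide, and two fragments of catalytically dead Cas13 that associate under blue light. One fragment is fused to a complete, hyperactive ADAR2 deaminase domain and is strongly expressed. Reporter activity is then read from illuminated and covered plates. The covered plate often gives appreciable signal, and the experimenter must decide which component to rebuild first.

Dark signal in such assays comes mainly from the deaminase, which at high abundance can edit the reporter without guidance. Because the guide contributes little, redesigning it seldom removes much background.

Verify this in your system by measuring reporter alone (R), reporter with the deaminase fragment but no guide (A), and the full editor in darkness (D), at equal deaminase expression. When (A−R)/(D−R) is large, screen wild-type and hyperactive domains before altering spacers. Select for light-to-dark ratio, provided editing remains adequate. Brightness alone misleads, because E488Q/T490A tends to elevate leak along with induced activity.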